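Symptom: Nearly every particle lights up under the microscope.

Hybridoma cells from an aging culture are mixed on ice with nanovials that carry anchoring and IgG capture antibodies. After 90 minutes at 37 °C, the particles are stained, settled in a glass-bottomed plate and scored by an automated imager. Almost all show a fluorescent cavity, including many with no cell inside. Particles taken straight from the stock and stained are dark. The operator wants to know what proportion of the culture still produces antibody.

Likely cause: Producing cells released IgG into the common liquid during loading, and surrounding nanovials captured it. Ice slows this release without stopping it. Imaging shows where the antibody landed but cannot identify which cell made it, and extra washes will not strip it off.

Remedy: Repeat the loading with a soluble blocker already present. Wash and chill the cells, then add unconjugated anti-mouse IgG to about 25 µg/mL, checking that it does not bind your coating antibodies. Only then combine the cells with nanovials. After an hour on ice, rinse twice with 1 mL of cold buffer on a 20 µm strainer, because blocker carried into the warm step competes with capture. Rotate in fresh medium at 37 °C for about 30 minutes and stain on ice. Longer incubations risk saturation, which hides differences among producers.

Verification: Image blocked and unblocked preparations at identical exposure. Empty cavities should darken while strong producers stay bright. The dose is only a starting point for hybridomas, and a slow line may need more capture time, which a time course will reveal.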